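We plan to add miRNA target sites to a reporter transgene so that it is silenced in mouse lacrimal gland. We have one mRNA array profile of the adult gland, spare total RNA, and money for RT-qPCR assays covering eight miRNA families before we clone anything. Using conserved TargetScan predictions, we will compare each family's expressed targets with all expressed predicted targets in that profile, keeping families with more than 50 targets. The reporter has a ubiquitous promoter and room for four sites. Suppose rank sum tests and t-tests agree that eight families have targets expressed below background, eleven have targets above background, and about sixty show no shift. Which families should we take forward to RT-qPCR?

The reporter needs miRNAs abundant enough in the gland to repress a transcript carrying their sites. Since miRNAs generally destabilise their targets, an active family should tend to leave its targets below background. That points towards the eight, but this is one profile comparing different sets of genes, so their levels could differ for reasons unrelated to repression.

Genes with conserved sites tend to have longer, more conserved untranslated regions than other genes. That would worry me if the background were the whole array, but here it consists of other predicted targets, which removes much of the mismatch. Individual probe efficiencies should largely average out across more than 50 targets, and agreement with the rank test makes a few extreme values an unlikely explanation. The two tests use the same data, however, so their agreement is not replication. Among about eighty families, a couple of low calls could be chance, and seed composition or shared gene function could produce others.

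Do the eleven high families deserve the assays instead? A miRNA can be coexpressed with targets that it merely tunes, so some may be present. But high target expression is at least as consistent with an absent miRNA, and gives me no positive reason to expect strong silencing. The sixty unshifted families may also hide abundant miRNAs, especially as fully suppressed targets drop out of an expressed-only analysis. Missing those matters little, because I need only enough good candidates to fill four sites, and sites can be repeated.

The remaining false positives are what the RT-qPCR is there to remove, before any cloning costs are incurred. More elaborate modelling of a single array would not substitute for that measurement.

I would take forward the eight families whose targets lie below background. I would calibrate the assays against synthetic standards, so that the final choice rests on mature miRNA abundance rather than mere detection. I am reasonably confident this is the best shortlist these data offer, and I expect some of the eight to be useful, though silencing remains a prediction until the reporter is tested.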